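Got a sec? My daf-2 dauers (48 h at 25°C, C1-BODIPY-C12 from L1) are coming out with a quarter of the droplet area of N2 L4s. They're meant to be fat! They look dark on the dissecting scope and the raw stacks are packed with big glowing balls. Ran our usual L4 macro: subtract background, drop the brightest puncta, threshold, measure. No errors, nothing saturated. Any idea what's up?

My bet is that "drop the brightest puncta" is deleting your droplets. In L4s this dye labels gut granules brightly and droplets weakly, so that step makes sense. In newly formed daf-2 dauers, though, the bright balls are mostly lipid droplets. The dark bodies and packed stacks both suggest the worms are fine.

Run one dauer and one L4 through the macro, saving the image after each step, and see where the big balls vanish.

1. If they go at the puncta step, turn it off for the dauers. To confirm they're droplets, image daf-2; glo-4 dauers, which lack gut granules, with matched age, dye and settings. The balls should persist.
2. If they fade or turn into rings after background subtraction, the rolling ball is too small. Make its radius several times that of the largest droplet, remembering that it's in pixels.
3. If they go at thresholding or measurement, the auto threshold may be too high for a crowded image, or touching droplets may be failing a size or circularity filter. Try a fixed threshold, add a watershed and lift the size cap.

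Then rerun both groups and check against a few hand-traced worms. The L4s still need their gut granules excluded, by blue autofluorescence if you can collect that channel. Report droplet area as a fraction of body area, since dauers are much thinner than L4s. Your existing stacks should be usable, but since the dye labels the two stages differently, confirm the comparison with Oil Red O on fixed worms.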